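Anyone extracting DNA from roots would assume that bad absorbance ratios mean a useless sample. Yet soil-kit extracts with dreadful ratios can amplify well, because the substances that absorb ultraviolet light needn't inhibit the enzyme once diluted.

Fleet analysts who recognise a port call only by a position sent from port miss the calls made with a silent transmitter, and so overestimate trip lengths. In both fields, a convenient sign has become a requirement.

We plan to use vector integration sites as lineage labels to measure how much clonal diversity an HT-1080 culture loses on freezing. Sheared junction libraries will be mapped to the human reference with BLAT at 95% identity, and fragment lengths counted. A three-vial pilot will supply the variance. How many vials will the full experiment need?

That variance comes from filtered data, and a filter that rejects one class does so in every replicate.

- Identity matches the absorbance ratio or port signal.
- One clone's reads match the rejected extracts or silent calls.
- Inflated surviving clones match the lengthened trips.

Vials could agree closely while concealing a takeover.

Settle the measurement before the vial count. A 95% cutoff can erase a dominant site, probably through local divergence from the reference. Use BWA-MEM instead, filtering on mapping quality, three exact junction bases and 60 aligned bases, and test it on known clones. Count unique molecular identifiers, because even corrected fragment counts understate large clones. Then estimate the variance.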